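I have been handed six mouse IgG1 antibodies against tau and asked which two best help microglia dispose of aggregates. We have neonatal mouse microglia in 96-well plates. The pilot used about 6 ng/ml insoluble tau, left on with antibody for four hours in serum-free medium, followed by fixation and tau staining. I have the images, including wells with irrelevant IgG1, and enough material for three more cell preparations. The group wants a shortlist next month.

Above all, I must rank these by how far they lower tau. The stain shows what entered minus what was degraded, and Fcγ receptor engagement promotes lysosomal clearance. A good IgG1 may leave half the control signal. Without receptor engagement, complexes apparently still enter but linger, roughly doubling it. Choosing bright wells could hand me the worst clearers.

I'll premix tau with 0.01–10 µg/ml antibody for 30–45 minutes at 37°C, keeping isotype, tau-only and untreated wells. A time course will tell me when control staining is well above background. For detection I need a non-mouse antibody against a distant epitope.

With S as above-background spot area per viable cell, my score is 1 − S(candidate)/S(isotype), calculated within each preparation and compared across doses.

Dim cells could also mean masking or blocked entry. I'll therefore check hits for rebound with anti-CD16/CD32, rescue with bafilomycin (also tested on tau alone), and acidic delivery of pHrodo-labelled antibody (also tested without tau). The expected sizes rest on little evidence, so these controls must confirm the direction in our cells.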